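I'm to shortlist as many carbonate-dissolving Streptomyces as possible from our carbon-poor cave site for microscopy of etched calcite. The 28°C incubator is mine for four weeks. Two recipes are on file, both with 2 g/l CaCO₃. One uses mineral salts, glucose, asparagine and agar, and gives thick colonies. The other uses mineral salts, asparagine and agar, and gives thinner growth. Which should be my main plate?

Most people would worry about slow growers, but four weeks is the full incubation for this assay.

I'm more concerned about choosing a condition because the cells flourish in it. Removing a natural challenge can also remove the response that I want to see. A fungal suppressor of plant immunity likewise seems useless when the assay contains no immune trigger to oppose.

Here the lost challenge would be carbon shortage, and the thick colonies could cost me over half my shortlist. That is an empirical fact with no known mechanism: glucose inhibits clearing by these organisms on minimal medium, although it assists on dilute nutrient agar.

I'll make the second, sugar-free recipe my main plate. Since a few strains may need sugar, I'll pair it with the same agar plus 5 g/l glucose, and shortlist anything that clears either by week four.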